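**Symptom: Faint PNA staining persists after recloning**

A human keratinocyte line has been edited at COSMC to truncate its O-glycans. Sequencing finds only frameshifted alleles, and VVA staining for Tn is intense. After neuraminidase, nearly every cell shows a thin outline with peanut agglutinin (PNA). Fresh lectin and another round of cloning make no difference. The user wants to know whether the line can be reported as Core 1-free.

The edit removed a chaperone and left the synthase, C1GALT1, intact. The presumed pseudogene COSMC2 appears to support that enzyme weakly, so the outline may be real Core 1 despite complete editing. Contaminating wild-type cells would instead appear as scattered bright cells.

**Checks**

1. Stain neuraminidase-treated wild-type, COSMC-knockout and C1GALT1-knockout cells of this line together. The last sets the background. Include no-lectin and competing-sugar controls, although neither identifies the bound glycan.
2. Use cytometry or equally long exposures, and calculate relative binding as (COSMC knockout − background) / (wild type − background).
3. If signal remains above background, knock out COSMC2 as well, using guides and genotyping primers specific to it. Loss of the outline implicates COSMC2. This check matters because the evidence is limited to lectin staining and may not hold in every cell type.

**Resolution**

Report Core 1 as "strongly reduced," noting possible COSMC2-supported synthesis. If the work requires its absence, remove C1GALT1 or both chaperones and verify by staining again.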